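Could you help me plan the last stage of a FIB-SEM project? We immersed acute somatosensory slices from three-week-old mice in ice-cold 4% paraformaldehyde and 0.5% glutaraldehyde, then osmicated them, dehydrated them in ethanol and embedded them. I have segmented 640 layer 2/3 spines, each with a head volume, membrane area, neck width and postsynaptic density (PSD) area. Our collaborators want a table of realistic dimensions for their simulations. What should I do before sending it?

Calibrate the heads and PSDs separately first. Immersion fixation with conventional dehydration can cost a head nearly half its volume while leaving its PSD unchanged, perhaps because a protein scaffold resists shrinkage better than cytoplasm. FIB-SEM faithfully records that distortion. Your raw volumes could inflate simulated concentration changes about 1.8-fold, whereas enlarging the whole stack would inflate PSD areas by about half.

1. Split fresh slices from the same animals between your protocol and high-pressure freezing with freeze-substitution. Freeze within minutes of dissection, and match the layer, resin and imaging orientation.
2. Sample about 300 random head profiles per condition, using widely spaced planes. Require a PSD, an apposed vesicle-filled bouton and no mitochondria.
3. Measure each head's cross-sectional area and its PSD's curved length.
4. Find the multiplier k for fixed head areas that minimizes χ² against the frozen distribution. Assuming equal shrinkage in all directions, the linear factor is S = √k. Compare PSD lengths independently.
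5. Multiply head diameters by S, membrane areas by S² and volumes by S³. Until you have your own values, use 1.22, 1.49 and 1.81, with a factor of 1 for PSDs.
6. Mark neck widths as uncorrected. The head factor does not apply, and necks may actually be thinner in frozen tissue.
7. Confirm that the rescaled and frozen distributions overlap throughout, since otherwise one factor is inadequate. Compare estimates between animals.
8. Send both raw and corrected tables, and ask your collaborators to run each.

The starting values rest on limited two-dimensional evidence, and results differ between laboratories, so your own frozen comparison matters. Recalibrate if you change protocols, because perfused adult cortex may need no head correction. Label the table "near-native", since slicing itself can cause swelling.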